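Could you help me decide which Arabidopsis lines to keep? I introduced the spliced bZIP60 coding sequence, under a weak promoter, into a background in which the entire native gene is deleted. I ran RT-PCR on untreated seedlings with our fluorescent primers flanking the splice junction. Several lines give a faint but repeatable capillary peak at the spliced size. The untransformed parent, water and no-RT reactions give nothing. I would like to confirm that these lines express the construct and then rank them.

You can take those peaks as evidence of expression. A faint peak at this position is doubtful in plants that make unspliced bZIP60, because PCR across its double hairpin can create a spliced-size product. In that case, you would amplify genomic DNA alongside and subtract its signal. Your plants have lost the whole native gene and carry only the spliced sequence, so there is no unspliced template to produce that artifact. Their genomic DNA would simply amplify the transgene, and subtracting it would remove real signal.

I would proceed in the standard way.

1. Prepare DNase-treated RNA from three independent seedling pools per line. Keep the no-RT controls, since transgene DNA gives the same product as its transcript.
2. Use cDNA dilutions to find linear conditions for the construct and a stable reference gene.
3. Divide each construct peak area by its reference area, and rank the line means with their spread.

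Keep lines that cover the expression range you need. These values describe transgene expression, which requires no IRE1 splicing.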